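An enzymologist naturally assumes that replacing serine with alanine merely prevents phosphorylation. At one site in phospholipase D1, it reportedly eliminates resting activity too, for reasons unknown. The missing response to stimulation then inflates phosphorylation's importance.

A modeller likewise shuffles a simulated neural network's connections to erase learning. This probably destabilises firing as well, so the collapse overstates the value of learned wiring. Random networks with matched excitation and inhibition can perform almost as well as trained ones.

The shared logic is that one change causes two losses, and only one is counted.

**Worked case**

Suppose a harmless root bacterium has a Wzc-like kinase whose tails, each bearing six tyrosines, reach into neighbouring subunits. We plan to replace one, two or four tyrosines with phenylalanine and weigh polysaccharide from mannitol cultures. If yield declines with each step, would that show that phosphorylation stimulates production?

These replacements also alter a connecting part, so their effect may exceed the intended one. Like resting activity or stable firing, oligomer assembly is the uncounted loss. Phenylalanine probably disrupts it as phosphate does, so the decline could mean inhibition by phosphorylation, a reversal known in one organism.

Tail mutants may thus imitate the state they were meant to exclude. With the tail intact, compare a Walker A lysine-to-alanine kinase, a phosphatase deletion and their combination against the parent. Conclude stimulation if kinase inactivation lowers yield, phosphatase deletion raises it, and the combination matches the inactive kinase.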